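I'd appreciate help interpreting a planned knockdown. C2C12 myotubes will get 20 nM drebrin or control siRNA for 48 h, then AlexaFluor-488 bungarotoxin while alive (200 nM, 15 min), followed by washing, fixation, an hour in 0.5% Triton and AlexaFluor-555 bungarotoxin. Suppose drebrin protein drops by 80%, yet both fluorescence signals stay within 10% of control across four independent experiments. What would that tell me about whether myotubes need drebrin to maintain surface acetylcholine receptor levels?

I'll start with what each colour measures. Bungarotoxin doesn't cross intact membranes, so the 488 signal should report surface receptors. At 200 nM for 15 minutes it should nearly saturate them, leaving the 555 label to report mainly internal sites.

Could sticking or uptake mimic preserved receptors? Without surface receptors, I'd expect faint haze, a few endocytic puncta and occasional bright dead cells. To disguise a halving of receptors as a 10% drop, that background would have to supply 80% of the control signal. This is implausible for such a selective, tightly binding label on washed, receptor-rich myotubes, and 15 minutes allows little uptake. A well pre-blocked with unlabelled bungarotoxin would measure the background, but I wouldn't expect it to change the reading.

Could the knockdown be too brief or incomplete? Surface receptors on cultured myotubes have a half-life of roughly half a day to a day, so a substantial defect in delivery or stability should begin to show by 48 hours, even allowing time for drebrin to fall. The remaining 20% might suffice, which limits what I can say about complete absence.

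I'd conclude that C2C12 myotubes maintain surface acetylcholine receptor levels, to within about 10%, despite losing 80% of their drebrin over this period. The steady internal signal agrees, giving no sign of receptors being trapped inside. Normal drebrin levels therefore aren't needed to maintain surface abundance under these conditions, although drebrin could still influence how those receptors cluster.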